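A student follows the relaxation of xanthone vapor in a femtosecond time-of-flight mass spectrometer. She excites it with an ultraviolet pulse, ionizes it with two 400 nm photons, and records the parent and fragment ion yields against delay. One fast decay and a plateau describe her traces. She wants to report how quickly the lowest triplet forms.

Check that the probe can ionize every intermediate before assigning that time.

**What could the traces omit?** They could omit a slow step. Ionization usually removes the excited electron and preserves the hole, so deep holes lead to high, possibly unreachable, cation states.

**How does she check?** She subtracts each state's calculated gap to its same-hole cation from 6.2 eV, watching especially triplets without low-lying singlet counterparts.

**What if the remainder is marginal or negative?** Invisibility is then plausible but unproven. She should test it with extreme-ultraviolet ionization or transient absorption.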